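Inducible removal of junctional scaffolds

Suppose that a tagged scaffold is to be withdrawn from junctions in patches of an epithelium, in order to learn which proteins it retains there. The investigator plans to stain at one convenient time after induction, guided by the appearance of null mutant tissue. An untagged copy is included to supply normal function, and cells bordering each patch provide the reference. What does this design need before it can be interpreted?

Both controls need testing. In fly pupal wings, rapidly sequestering tagged Dishevelled releases Prickle despite an untagged copy, perhaps by loosening complexes held through many contacts. The release extends into untargeted distal cells. Nulls do not show it, and after protease cleavage it fades within an hour. With any scaffold, therefore, remove the protein quickly and fix immediately and an hour later. Examine several partners inside patches and outward on each side, against uninduced, induction-only and effector-without-target samples. Reject the rescue if a partner moves despite it, and choose reference cells beyond any spread.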